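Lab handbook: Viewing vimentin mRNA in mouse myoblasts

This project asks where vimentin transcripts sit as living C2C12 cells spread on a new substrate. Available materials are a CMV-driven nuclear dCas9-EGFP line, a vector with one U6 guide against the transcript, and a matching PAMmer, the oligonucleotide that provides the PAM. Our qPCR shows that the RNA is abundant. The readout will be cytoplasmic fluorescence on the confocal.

1. Rebuild the vector with six guide cassettes, each containing a U6 promoter, the same spacer, a scaffold and a terminator. A lone cassette can leave so much dCas9 unloaded that even abundant RNA stays invisible. Include mCherry to identify transfected cells.
2. Use Gibson assembly with unique linkers and recombination-deficient bacteria, then verify the cassette count, because repeats can be lost.
3. Switch to Tet-On dCas9 if feasible, since surplus protein adds cytoplasmic background. Start near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until guide-free cells have visible nuclei and dark cytoplasm.
4. Cotransfect the PAMmer, as guide alone gives only partial relocation. Image about 24 hours later.
5. For about 100 mCherry-positive cells per condition, calculate (mean cytoplasm − background)/(mean nucleus − background). This should exceed a copy-matched non-targeting control. Persistently bright nucleoli suggest insufficient guide.
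6. Compare one, three and six cassettes. The evidence comes mainly from U2OS cells, and six is not a proven optimum.
7. Confirm smFISH colocalization and unchanged vimentin RNA and protein, because relocation proves neither specificity nor harmlessness.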